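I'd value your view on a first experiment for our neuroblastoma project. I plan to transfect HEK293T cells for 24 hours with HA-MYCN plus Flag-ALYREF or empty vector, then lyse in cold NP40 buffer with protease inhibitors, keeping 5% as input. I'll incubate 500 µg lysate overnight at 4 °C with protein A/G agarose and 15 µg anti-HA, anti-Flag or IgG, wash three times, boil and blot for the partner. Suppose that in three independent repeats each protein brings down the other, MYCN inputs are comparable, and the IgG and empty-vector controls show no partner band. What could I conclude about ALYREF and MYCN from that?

Your controls deal with the usual ways of getting a false band. Clean IgG lanes argue against sticking to beads or antibody, and a clean anti-Flag pull-down from empty-vector cells, with comparable MYCN input, shows that MYCN recovery requires Flag-ALYREF. Those lanes also help exclude antibody chains masquerading as the partner.

I would consider whether abundant tagged proteins in HEK293T cells could associate when native ones would not. High concentrations can favour weak binding, but both proteins normally occupy the nucleus, the tags are small, and MYCN is itself very abundant in amplified neuroblastoma. This limits how far you can extrapolate without undermining a first test of whether they can associate.

The other question is what holds them together. ALYREF binds RNA and MYCN sits on transcribed chromatin, so nucleic acid or another protein could connect them in an NP40 lysate. That is plausible enough to rule out a claim of direct binding, although co-immunoprecipitation would not establish that anyway. A parallel benzonase-treated sample, with magnesium and digestion confirmed, would show whether the association depends on accessible nucleic acid.

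With the results you describe, you could conclude that tagged ALYREF and MYCN specifically and reproducibly co-immunoprecipitate from HEK293T cells, consistent with their sharing a complex, directly or indirectly. That is a sound first result, and I would run the experiment as planned. The natural follow-up is an endogenous co-immunoprecipitation, with and without nuclease, in a MYCN-amplified line such as Kelly or SK-N-BE(2)-C.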